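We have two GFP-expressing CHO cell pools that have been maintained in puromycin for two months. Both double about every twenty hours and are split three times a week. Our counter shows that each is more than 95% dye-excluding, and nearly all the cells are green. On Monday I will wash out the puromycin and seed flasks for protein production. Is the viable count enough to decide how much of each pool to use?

It is enough, so seed as usual. Green, dye-excluding cells can give false reassurance when drug exposure has left them arrested, since they may never resume division. That calls for measuring the fraction of cultures that recover. Your pools are doubling every twenty hours in the drug, so there is no arrest to recover from. Wash and resuspend the cells, then take a fresh count. Multiply your target density by the final culture volume and divide by the viable cell concentration to get the volume to add.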